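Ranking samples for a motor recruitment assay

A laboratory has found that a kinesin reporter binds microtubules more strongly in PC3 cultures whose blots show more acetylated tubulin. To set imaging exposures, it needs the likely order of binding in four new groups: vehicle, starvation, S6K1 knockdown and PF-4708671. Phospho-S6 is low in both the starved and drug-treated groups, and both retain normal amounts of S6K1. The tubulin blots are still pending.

Provisionally rank starvation highest, vehicle next, and both drug and knockdown lower. Matching phospho-S6 signals conceal different kinase states: starvation removes phosphate from S6K1 at Thr389, while PF-4708671 increases it. If the dephosphorylated protein supports acetylation, as proposed, the drug will resemble knockdown even though S6K1 remains. Evidence for this drug effect is narrow, and its size is unsettled. Before fixing exposures, blot phospho-Thr389 and divide each group's acetylated-to-total tubulin ratio by its control's ratio. Base the final binding forecast on those values.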